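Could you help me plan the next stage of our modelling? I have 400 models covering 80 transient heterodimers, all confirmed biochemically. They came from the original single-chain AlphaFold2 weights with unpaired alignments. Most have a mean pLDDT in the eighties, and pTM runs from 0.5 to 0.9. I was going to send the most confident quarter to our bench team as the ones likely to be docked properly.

Build that shortlist from interface energy instead. Two well-folded chains can earn a high pLDDT while hardly meeting, whereas a favourable energy requires good contacts. Switching to pTM or interface pLDDT helps, but both are weaker at telling moderately accurate poses from failures.

Begin by putting all 400 through FastRelax, since leftover clashes would distort the scores. Tether backbone and side chains to the input coordinates and disable constraint ramping. Use input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips.

Next, get REF15 cross-interface energies from InterfaceAnalyzer. Shortlist whatever reaches roughly −16 Rosetta units or below, however many models that is. Send those that also have pTM above 0.8 first, and keep the others that pass on energy.

Experience elsewhere is mixed, so process some comparable pairs with known structures alongside yours. On those, choose the cutoff that maximises sensitivity plus specificity, bootstrapping by complex. Verify that energy outperforms confidence, and that it beats plain interface area among models whose chains touch.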